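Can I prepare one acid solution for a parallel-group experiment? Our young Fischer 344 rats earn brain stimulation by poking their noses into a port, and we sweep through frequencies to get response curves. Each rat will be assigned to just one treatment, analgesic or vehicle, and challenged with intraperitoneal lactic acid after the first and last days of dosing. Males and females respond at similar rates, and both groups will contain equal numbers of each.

Plan on a separate solution for each sex. Balanced groups and similar baselines do not ensure similar challenges, and changing the response device does not change what the acid does in the abdomen.

For self-stimulation in this strain, expect females to need roughly a third of the male concentration, about 1.8% versus 5.4% at 1 ml/kg. With the weaker solution for everyone, males get an easier challenge and your drug may look selective for them. With the stronger one, females may virtually stop responding and still be impaired a fortnight later. Besides harming them, that would contaminate your final test.

Here is what I would do.

1. Estimate the plateau (Rmax) and half-maximal frequency (EF50) from sigmoid fits. Wait for five sessions in which each stays within 15% of its mean.
2. Try increasing concentrations in a few rats per sex, leaving 5.4% out of the female series.
3. Subtract Rmax after acid from Rmax before, and log EF50 before from log EF50 after. Depression makes these positive. Inspect both, as a female's plateau can fall without a sideways shift.
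4. Pick concentrations that lower the plateau similarly while leaving some responding.
5. Confirm recovery to each animal's original baseline before any repeat challenge. Same-day differences conceal carryover.
6. Balance treatments across testing order. In the pilot, counterbalance vehicle with ketoprofen, 3 mg/kg subcutaneously 30 minutes ahead of acid, which should chiefly rescue Rmax.
7. Compare drug with vehicle within each sex and give the concentration alongside the result. Sex is confounded with concentration, and equal suppression need not mean equal pain.

Results differ among laboratories, and little is known about how often or how long females remain impaired. Treat the threefold ratio as something to check with your nose-poke task before you mix the final solutions.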